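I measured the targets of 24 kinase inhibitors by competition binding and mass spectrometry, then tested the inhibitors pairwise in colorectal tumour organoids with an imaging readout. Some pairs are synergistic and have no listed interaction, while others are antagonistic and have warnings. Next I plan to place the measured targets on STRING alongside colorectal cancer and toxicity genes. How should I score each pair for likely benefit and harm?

Score them by propagation followed by enrichment. Measuring targets directly does not make path length a measure of harm. Raw separation tends to place synergistic pairs without warnings nearer to both cancer and toxicity genes. They may simply have more targets, or more central ones. That explanation is untested, but you can examine it with random targets matched for count and degree.

Merge the two inhibitors' binding hits into one seed set. On STRING edges above 400, run a random walk that returns uniformly to the seeds with probability 0.5 at each step. After convergence, order the other proteins by probability and take those above the elbow. Calculate positive-tailed preranked enrichment for each disease or toxicity set containing 5–500 genes.

Apply rank-sum tests to the normalized scores, looking in both directions. Your synergistic group should tend toward colorectal cancer genes, and your warned group toward general toxicity and liver injury genes. Cardiotoxicity and neurotoxicity may still score higher in the synergistic group, so examine their overlap with the cancer list. Your grouping also confounds synergy with safety.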